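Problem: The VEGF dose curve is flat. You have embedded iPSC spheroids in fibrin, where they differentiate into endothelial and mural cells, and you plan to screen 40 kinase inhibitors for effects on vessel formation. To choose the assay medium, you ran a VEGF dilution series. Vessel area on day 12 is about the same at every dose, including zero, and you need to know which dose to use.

Solution: Test every inhibitor in both basal medium and medium with 50 ng/mL VEGF plus 20 ng/mL FGF2. These factors change how networks form more than how much forms. With them, spheroids sprout outward early, and without them, vessels first assemble inside. There may be no half-maximal dose to find. Dropping the factors is also risky, because a compound can abolish vessels in one medium and spare them in the other. Run both media on the same plate, compare each with its own vehicle controls, and accept hits from either.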